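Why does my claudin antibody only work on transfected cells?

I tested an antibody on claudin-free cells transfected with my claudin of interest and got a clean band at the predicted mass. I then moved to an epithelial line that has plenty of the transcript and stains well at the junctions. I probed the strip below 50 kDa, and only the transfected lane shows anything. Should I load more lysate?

Best answer: First probe an uncut membrane covering about 15 to 250 kDa. Claudins can form assemblies that survive SDS, so your transfectant cannot tell you where native protein runs. Claudin-23, for example, can run at 32 kDa after transfection but near 130 kDa in colonic cells, probably as an oligomer. Evidence for that size is limited, and many claudins remain monomeric, so test your own cells. Load a non-silencing control beside two independent knockdowns, image the entire lanes, and accept the bands that weaken with both, whatever their mass.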